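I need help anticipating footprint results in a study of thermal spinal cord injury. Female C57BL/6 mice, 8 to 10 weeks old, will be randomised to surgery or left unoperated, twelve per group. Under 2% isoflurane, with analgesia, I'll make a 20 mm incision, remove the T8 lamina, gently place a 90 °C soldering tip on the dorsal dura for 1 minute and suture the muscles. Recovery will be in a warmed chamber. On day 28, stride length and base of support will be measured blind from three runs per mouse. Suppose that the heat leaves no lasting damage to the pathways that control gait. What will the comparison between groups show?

You should find essentially the same stride length and base of support in both groups on day 28. The means will differ a little by chance, but the distributions should overlap broadly, with no consistent shortening of stride or widening of stance in the operated mice.

Because your controls are unoperated, the comparison includes the incision, laminectomy and tip contact as well as the heat, so it is reasonable to ask whether those could impair walking by themselves. To do so at four weeks, they would have to bruise the cord, destabilise the spine or leave persistent pain. Removing a single lamina at T8 is unlikely to do any of these. The rib cage supports that level, the dura stays closed, and the circuits that generate hindlimb stepping lie further down in the lumbar cord. Resting a tip gently on the dura is also very different from the impact or sustained compression used to produce a mechanical injury.

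Timing matters too. Wound soreness and muscle dissection can alter gait for the first several days, but these effects usually resolve within a week or two. By day 28, mice that have had a clean laminectomy ordinarily walk normally. An accidental bruise might affect an individual animal, but there is no reason to expect a shift across the group.

With the surgical effects gone and, as you suppose, no lasting heat damage to the gait pathways, nothing remains to separate the groups. Average the three runs for each mouse and compare twelve values with twelve, reporting each difference with its confidence interval. Expect small differences with intervals that include zero, which would mean that the procedure left no detectable deficit in these two footprint measures at four weeks.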